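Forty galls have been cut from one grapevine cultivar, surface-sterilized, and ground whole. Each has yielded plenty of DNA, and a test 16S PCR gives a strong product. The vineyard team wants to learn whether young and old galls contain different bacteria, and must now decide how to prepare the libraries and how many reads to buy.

Chloroplasts and mitochondria descend from bacteria and retain similar rRNA genes. If PCR yields B bacterial, C chloroplast and M mitochondrial molecules, the useful read fraction is approximately f = B/(B + C + M). Ground galls are overwhelmingly plant, so general primers make f tiny. We must shrink C and M.

The V5–V7 primers 799F/1193R discriminate against C, while excising the bacterial band removes the longer M. Outcomes are mixed across labs, ranging from almost no host to over 90%, for unknown reasons. Because chloroplast and bacterial products have similar lengths, a gel cannot reveal f. Therefore, sequence an unblocked pilot and classify its reads. If host reads are scarce, proceed to budgeting.

Otherwise, suppress whichever terms remain. Obtain those organelles' small-subunit rRNA sequences, from your cultivar if necessary, and align them with the primers and diverse bacteria. Design oligos matching the organelles exactly and bacteria poorly, with melting temperatures above the primers' and 3′ C3 spacers to prevent extension. They need not overlap a primer site. Blocking both organelles can increase f about twentyfold in galls, while one blocker may suffice if only M remains.

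Add blockers to the first PCR, before host copies accumulate. Use 0.2 µM of each primer and about 25 ng DNA in a 25 µL high-fidelity reaction. Starting from a five- to tenfold excess over primer, tune blocker concentration and annealing temperature together. Bead-clean, size-select, and index.

Blockers might also reduce parts of B, and evidence on bias is thin. Sequence about three extracts with and without them, plus a blank. Recalculate f, compare pairs at equal depth using weighted UniFrac and PERMANOVA, and look for lost taxa.

Finally, N reads supply Nf bacterial reads. If rarefaction flattens at depth D, buy at least D/f quality-filtered reads per sample, using the lowest f. For D = 10,000 and f = 0.2, that means 50,000. Keep one region and protocol throughout, since primers strongly shape apparent composition.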